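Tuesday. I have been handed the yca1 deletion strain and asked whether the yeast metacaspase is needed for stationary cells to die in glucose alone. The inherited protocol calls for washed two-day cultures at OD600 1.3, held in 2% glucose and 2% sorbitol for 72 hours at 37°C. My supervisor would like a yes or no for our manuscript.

I should compare mutant and parent at the lowest glucose dose that kills fully, with our usual 2% beside it. At 110 mM, I could see identical survival even if the deletion gives close to three logs of protection at 10 mM. Perhaps excess sugar bypasses individual death pathways, though that explanation is unproven.

First I need the parent's curve, so I'll set up 0, 2, 4, 6, 8, 10, 20 and 110 mM with everything else unchanged. I expect it to flatten near 10, but that figure rests on one auxotrophic background. I'll plate enough cells to distinguish a real plateau from my counting floor.

Could I just shorten the 2% incubation? That isn't known to help, so no.

I'll normalize each final count to its starting count, take log10 of the mutant-to-parent ratio, and put a confidence interval on the difference between doses. I also need to check that the low-dose tubes still contain glucose. If rescue appears only there, I'll write "dose-dependent protection." I can't justify "caspase-independent" from 2% alone.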